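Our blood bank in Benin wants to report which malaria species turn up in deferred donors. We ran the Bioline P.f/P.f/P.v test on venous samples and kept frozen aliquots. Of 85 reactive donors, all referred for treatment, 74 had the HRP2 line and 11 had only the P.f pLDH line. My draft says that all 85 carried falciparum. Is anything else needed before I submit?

Your draft should say 74 falciparum and 11 "malaria positive, species unresolved". Detectable malariae and ovale infections seem usually to trigger that pLDH line by itself, so calling the eleven falciparum, however tentatively, could erase the very species you set out to count. Test their aliquots by PCR for all four species, and refer ovale donors for relapse assessment. Results elsewhere are inconsistent, and lightly infected donors may cross-react less, so also test some HRP2-positive aliquots and check which species give each pattern in your hands.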